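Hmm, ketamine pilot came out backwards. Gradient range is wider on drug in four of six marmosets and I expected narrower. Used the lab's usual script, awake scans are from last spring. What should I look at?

My first suspect is a mismatch between last spring's awake scans and the new ones. That said, four of six is well within chance, so you may have no reversal to explain.

Start with motion, since awake animals usually move more, and the shared artefact can compress gradients. Plot each animal's range change against its change in framewise displacement, then rerun with identical censoring and equal numbers of retained frames. If the widening shrinks, motion or data quantity was contributing.

Next, check what changed since spring: coil, sequence, scanner software or the script itself. Compare headers and temporal SNR, and reprocess both sets from raw with the same settings, especially global signal regression and matrix threshold. Align everything to one template and inspect the maps, because the first two gradients can swap order.

Then check dose, time since injection and any other agents in the four versus the two. Depth changes quickly after a bolus, and ketamine needn't flatten gradients as isoflurane or propofol can, particularly at low doses.

With coarse parcels, the usual settings (normalised angle kernel, 10% density) can miss a contraction, though that wouldn't explain true widening. If your script uses them, see whether the direction holds with a cosine kernel and, separately, at 50% and 90% density, and report every version.

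For a quick noise estimate, compute range from each half of every awake scan. If the halves differ as much as the conditions do, call the pilot inconclusive. If the widening survives these checks, scan awake and on ketamine in the same session, ideally with a saline control day.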